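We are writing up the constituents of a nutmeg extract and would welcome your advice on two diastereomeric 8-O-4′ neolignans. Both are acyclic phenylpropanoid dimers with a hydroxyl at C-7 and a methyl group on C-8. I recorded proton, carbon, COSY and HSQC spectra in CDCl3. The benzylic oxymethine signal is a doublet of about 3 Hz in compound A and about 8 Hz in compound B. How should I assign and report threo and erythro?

Apply the usual coupling rule, which makes A erythro and B threo. For neolignans of this kind in chloroform, the H-7/H-8 coupling is about 3–4 Hz in erythro and 7–9 Hz in threo, and your values fit those ranges.

The rule does break down for acyclic 8-O-4′ stilbene dimers in DMSO-d6. There, both alcohols give a little over 6 Hz, probably through conformational averaging, and neither couplings nor ROE separate even the 7′-ethers. Such pairs are assigned from C-7′ and C-8′, which lie about 0.5–1 ppm higher in threo, with a check of the alcohols' couplings in acetone-d6. You measured ordinary neolignans in CDCl3, the conditions for which the rule was established, so you can proceed normally.

1. Confirm that each doublet belongs to H-7. HSQC should place it on an oxygenated carbon, and COSY should connect it to H-8, which in turn couples to the methyl group.

2. Measure the splitting to one decimal place. Multiply the separation of the two lines in ppm by the proton frequency in MHz to obtain the coupling in hertz. H-7 is the convenient signal here, because the methyl group makes H-8 a multiplet.

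3. If a doublet is too broad to measure well, shake the sample with a drop of D2O and record it again to remove any coupling to the hydroxyl.

4. Compare your spectra with published CDCl3 data for the same or closely related neolignans as a routine identity check. Reference carbon shifts for stilbene dimers do not transfer to your compounds.

5. Report each coupling with its chemical shift, the solvent and the spectrometer frequency, and state that it is the basis of the assignment.

You do not need a second solvent. These labels describe relative configuration only, so any claim about absolute configuration would require separate evidence, such as ECD.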